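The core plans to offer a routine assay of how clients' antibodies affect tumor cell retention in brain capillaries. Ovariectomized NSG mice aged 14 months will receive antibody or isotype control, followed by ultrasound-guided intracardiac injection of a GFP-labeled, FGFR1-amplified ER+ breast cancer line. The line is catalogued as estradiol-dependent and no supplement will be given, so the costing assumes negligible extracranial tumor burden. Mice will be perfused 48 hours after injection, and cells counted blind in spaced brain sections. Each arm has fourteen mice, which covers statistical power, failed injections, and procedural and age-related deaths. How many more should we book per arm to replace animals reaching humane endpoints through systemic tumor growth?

I need to work out whether systemic tumor growth can bring any mouse to a humane endpoint before perfusion. The costing relies on estradiol dependence, and I don't fully trust that. FGFR1 amplification can support growth under estrogen deprivation, and intracardiac injection seeds bone and other organs where local growth factors might sustain these cells. In an experiment lasting weeks, I couldn't assume negligible burden from the catalogue description.

But these mice are perfused at 48 hours. Even if I allow a generous 24-hour doubling time, no lag and no cell death, the inoculum only quadruples. Assuming a few hundred thousand injected cells, that is around a million, or a few cubic millimeters at most, scattered through the body. In reality, most will die. That is far short of the burden needed for wasting, bone destruction or organ failure, so hormone dependence doesn't affect the booking.

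Could the arms suffer different losses? A client's antibody might redirect cells to other organs or even stimulate proliferation, but my estimate already counts every cell and lets it grow quickly. The same ceiling applies to isotype controls. Acute antibody toxicity would be a property of a particular reagent and gives me no basis for a routine tumor allowance.

Fourteen-month-old NSG mice can be frail, and intracardiac injection can cause embolic stroke, bleeding or anesthetic death. Those losses can occur within two days, but the fourteen already cover procedural and age-related deaths, along with failed injections. Adding animals for them would count the same losses twice.

The risk of reaching a humane endpoint through systemic tumor growth in this window is negligible. I'll book no extra mice and keep fourteen per arm.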